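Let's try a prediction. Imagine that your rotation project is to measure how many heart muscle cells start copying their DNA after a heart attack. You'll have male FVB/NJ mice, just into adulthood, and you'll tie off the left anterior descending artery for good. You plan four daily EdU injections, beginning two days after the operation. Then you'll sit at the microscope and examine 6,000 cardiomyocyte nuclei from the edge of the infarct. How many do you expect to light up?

A nucleus lights up because it was making DNA during the brief spell when EdU was available. Whatever it does the following week goes unrecorded. So expect about three, possibly none, and you might well decide that these cells don't respond.

But in these mice, the busiest period comes around days 12 to 15. Nobody knows why it comes so late. Put your four injections there and about half a percent of border zone cardiomyocyte nuclei will label, which is thirty of your 6,000. Inside the infarct, it's about two percent. That's a small response, and your early schedule would show you a tenth of it or less.

With another strain, sex, age or type of injury, you would compare early and late groups before trusting either schedule. For these animals, here is what to write down. Inject 200 micrograms intraperitoneally, once daily, on days 12 through 15. Take the hearts on day 17. Find the cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe, and count the two zones separately. Since EdU can't tell you that a cell divided, report your answer as DNA synthesis.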